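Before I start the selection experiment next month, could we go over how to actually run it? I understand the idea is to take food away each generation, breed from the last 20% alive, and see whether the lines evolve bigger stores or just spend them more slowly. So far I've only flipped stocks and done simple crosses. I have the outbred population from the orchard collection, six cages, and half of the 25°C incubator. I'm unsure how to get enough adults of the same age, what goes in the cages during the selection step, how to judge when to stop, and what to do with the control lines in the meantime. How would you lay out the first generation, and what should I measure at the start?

Use your six cages for three selected and three control lines, paired by number and never mixed after founding. Aim for 1,000 adults per selected line, leaving about 200 breeders, and allow three weeks per generation. To get matched ages, let the orchard population lay overnight on yeasted juice plates, then put about 200 eggs into each of eight food bottles per line. Keep that density constant, because crowding changes fat stores. On day 14 after laying, the adults will be about four days old and ready for the cages.

During selection, give them only plates of 1% agar in water, changed daily so that you aren't selecting for drought tolerance. Keep humidity around 60% with 12 hours of light, and rotate cage positions. Controls get the same handling, but with food.

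Do a practice cage this month to learn the timing, which will probably be three to five days. Remove and count the dead twice daily, then every four hours or so as you approach 80%. You need the starting number for this, so count flies in at least a day beforehand. Males usually die first, so survivors may be mostly females carrying sperm from unselected males. That works and is how I'd start, although starving virgin sexes separately gives stronger selection for much more labour.

Water agar also withholds minerals, so survival may not reflect reserves alone. Alongside the practice cage, compare a few vials of it with 2% agar containing only the salts, trace metals and buffer of the holidic (chemically defined) diet. If flies last clearly longer on that, consider using it throughout, allowing extra days per generation.

At 80% mortality, add food with yeast paste, allow three days of recovery, and collect eggs as before. Reduce each control to about 200 randomly chosen adults with a similar sex ratio, and collect their eggs on the same day. Keep the parents until you see larvae, and keep spare bottles in case you overshoot next time.

At the start, measure starvation survival in five vials of 20 flies per sex and line. Also freeze five groups of five per assay, both fed and after 24 hours of starvation, for dry mass, triglyceride and glycogen. Fed values show storage, and the decline shows spending. Repeat every five generations, using flies reared without selection for two generations to remove parental effects.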